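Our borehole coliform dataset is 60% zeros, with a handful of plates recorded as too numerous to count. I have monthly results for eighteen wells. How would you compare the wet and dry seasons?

I'd make detection versus non-detection the main comparison, using mixed-effects logistic regression with season as a fixed effect and well as a random effect. The zeros are then informative, the too numerous to count (TNTC) plates are simply positives, and repeated sampling of each well is accounted for.

In R's lme4, that is glmer(detected ~ season + (1|well) + (1|round), family = binomial, data = d), where round identifies each month of each year, since wells sampled together share the same weather. Define the seasons from rainfall beforehand, and check that sample volumes match. Report the percentage positive in each season and the odds ratio with its 95% confidence interval.

If the degree of contamination matters, use an ordinal mixed model on categories such as 0, 1 to 10, 11 to 100 and over 100 per 100 mL. TNTC goes in the top category, provided your counting limit reaches that boundary. Don't drop those plates or substitute a number, since either distorts your worst results. Confluent growth without identifiable coliforms should be flagged separately as unreadable.

For something simpler, or if the model won't converge, calculate each well's proportion positive in each season and run a Wilcoxon signed-rank test on the eighteen pairs. Plot those pairs either way, because a seasonal effect driven by two or three wells tells you which wellheads to inspect.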